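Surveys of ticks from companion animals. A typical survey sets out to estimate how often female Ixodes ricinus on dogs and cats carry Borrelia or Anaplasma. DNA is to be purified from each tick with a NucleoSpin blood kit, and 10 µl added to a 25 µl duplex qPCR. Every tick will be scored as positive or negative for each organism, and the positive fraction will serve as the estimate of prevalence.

Challenge about 20 negative extracts with both targets before trusting that fraction. At 10 µl, such extracts can abolish amplification, even when the tick was flat, making prevalence look too low. Results differ among laboratories, so each must check its own. Run the spiked reactions with 10 µl and 2 µl of extract beside a spike-only control, and count failures per target. If none occur, keep 10 µl with spot checks. If 2 µl eliminates them, retest all extracts negative for either target at that volume and add the recovered positives.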